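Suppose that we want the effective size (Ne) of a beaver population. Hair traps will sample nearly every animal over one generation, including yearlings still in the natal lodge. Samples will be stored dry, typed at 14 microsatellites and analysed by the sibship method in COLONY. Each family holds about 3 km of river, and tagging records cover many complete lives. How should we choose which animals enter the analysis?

Sampling whole families invites us to thin out relatives found near one another, and that means choosing how near. Whenever a filter acts on the very thing an estimator counts, its setting becomes part of the answer. In a nearly complete sample, a wide filter also reaches past each household into the surrounding population.

Here the estimator counts siblings, and fewer siblings should mean a larger Ne. Yet in almost fully genotyped wolves, extending kin removal from 10 to 25 km can lower the estimate by 35-45%. The evidence comes from one population and the cause is unknown, so for beavers this is only a suspicion: a generous distance might make the river look genetically poorer than it is.

Start, therefore, by thinning first-degree pairs only within one territory, about 3 km. Repeat at shorter and longer distances, reporting each estimate with its sample size. Then use the tagging records to calculate Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of offspring that establish territories, taken over completed lives. Pack number offers a shortcut in wolves, but lodge number has no such calibration, so favour the distance that tracks the calculated value.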